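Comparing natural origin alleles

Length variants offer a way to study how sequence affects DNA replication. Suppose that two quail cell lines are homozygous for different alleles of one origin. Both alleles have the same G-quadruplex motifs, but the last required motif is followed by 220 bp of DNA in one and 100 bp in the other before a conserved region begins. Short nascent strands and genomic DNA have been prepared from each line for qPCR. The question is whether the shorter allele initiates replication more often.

Amplicons should lie equally far from the motif, even though this requires different primers. A common amplicon would sit 120 bp closer in the short allele and could exaggerate its activity, because long nascent strands do not give flat coverage. Choose a distance D, subtract each intervening length, and centre the amplicons that far into the conserved region. For 330 bp, the positions are 110 and 230 bp. Calibrate on each line's genomic DNA and normalize to another strong origin. Since evidence for this bias is limited, test both pairs on both alleles and compare the profiles by distance.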